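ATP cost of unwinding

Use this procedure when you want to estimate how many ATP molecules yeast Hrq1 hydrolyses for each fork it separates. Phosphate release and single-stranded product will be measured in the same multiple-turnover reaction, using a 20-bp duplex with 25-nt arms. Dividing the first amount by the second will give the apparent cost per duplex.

1. Run both mixing orders from one batch. Preincubating Hrq1 with ATP roughly doubles the forks unwound compared with DNA first, so your denominator depends on order.
2. Hold enzyme and MgCl2 with either ATP or fork (5 min, 37 °C), then add the other. For comparability, finish at 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM fork.
3. Subtract phosphate present at the start, because hydrolysis before DNA arrives unwinds nothing.
4. Measure both products over one interval, so they correspond, and report a separate apparent cost for each order.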